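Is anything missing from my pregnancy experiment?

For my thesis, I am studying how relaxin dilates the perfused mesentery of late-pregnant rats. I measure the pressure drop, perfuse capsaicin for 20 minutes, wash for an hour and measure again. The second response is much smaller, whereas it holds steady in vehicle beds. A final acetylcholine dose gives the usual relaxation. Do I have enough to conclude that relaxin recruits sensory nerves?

You still need to show that nitric oxide (NO) production survived. By releasing CGRP, capsaicin can all but silence stimulated endothelial NO over the hour you spend washing. Prostanoids step in, so your closing acetylcholine dose could look normal anyway. This has been characterized in males by just one group, so test it in your pregnant animals.

Set aside companion beds for both treatments. Start continuous indomethacin (10 µM), wait 15 minutes, and constrict with 70 mM KCl exchanged for sodium. With prostanoids and hyperpolarization disabled, one minute of acetylcholine (100 nM) reports NO. Compare responses before treatment and after washout. If capsaicin reduces them but spares relaxation to SNAP (300 nM, two minutes), it has impaired the endothelium.

Now give relaxin at matched phenylephrine tone with indomethacin, both with and without nitro-L-arginine (100 µM, 45 minutes minimum). Under the combined blockade, subtract capsaicin from vehicle percentage relaxation. A remainder supports your conclusion. Without one, you cannot separate NO loss from nerves working through NO, so try 300 nM CGRP(8–37) instead of capsaicin.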